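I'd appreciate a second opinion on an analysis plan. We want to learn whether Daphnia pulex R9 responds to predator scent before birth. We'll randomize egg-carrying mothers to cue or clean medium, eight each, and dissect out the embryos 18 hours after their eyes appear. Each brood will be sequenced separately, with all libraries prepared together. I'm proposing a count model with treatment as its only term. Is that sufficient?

Yes, it is. The time when matching R9 broods by age falls short is late in the first juvenile instar, roughly 42 hours after the eyes show. Broods then separate into two sets with different levels of the premolt genes kkv and nvd1. Those sets differ more than cue and control, so an imbalance between treatments can imitate a response.

You are collecting embryos at 18 hours, when that division is absent in this clone. Your design needs no molt covariate, subgroup selection or extra marker work.

After your normal read processing, count reads per gene and remove genes that are barely expressed. Treat each brood as one replicate, since the mother is what you randomized. Normalize for sequencing depth, fit `~ treatment` in a negative binomial package such as DESeq2, and apply your chosen false discovery threshold. With a single preparation batch, there is no batch term to add.

Compare the eight exposed broods with the eight controls, and report the differences as the embryonic response to the cue treatment.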